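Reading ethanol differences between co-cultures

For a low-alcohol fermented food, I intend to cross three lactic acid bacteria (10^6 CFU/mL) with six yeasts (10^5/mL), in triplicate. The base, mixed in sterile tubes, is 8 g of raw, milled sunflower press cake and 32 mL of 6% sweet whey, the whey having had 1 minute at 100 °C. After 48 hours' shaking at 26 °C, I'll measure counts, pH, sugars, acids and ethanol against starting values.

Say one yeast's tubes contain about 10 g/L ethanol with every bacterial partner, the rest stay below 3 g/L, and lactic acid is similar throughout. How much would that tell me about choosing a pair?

Ethanol follows one yeast across all three partners, which points to that yeast, plausibly because it ferments lactose. Making 10 g/L takes roughly 20 g/L of sugar, which the whey can supply. The raw press cake brings its own microbes, but every tube shares them, so they would not explain high ethanol with just one inoculated yeast. Similar lactic acid gives no reason to favour any bacterium.

The result therefore settles which yeast to avoid, while leaving the bacterial choice open. Drop the high producer, at roughly 1.3% alcohol by volume, and choose among the remaining pairs, all below about 0.4%, on pH, growth and flavour.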